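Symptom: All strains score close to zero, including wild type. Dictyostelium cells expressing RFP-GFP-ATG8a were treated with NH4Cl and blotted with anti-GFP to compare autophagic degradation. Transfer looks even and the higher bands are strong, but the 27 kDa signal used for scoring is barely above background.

Likely cause: The reporter can shed ATG8a yet keep its fluorophores together, so measuring free GFP misses the product and masks differences between strains.

Remedy: Find the band near 54 kDa and verify that it also binds anti-RFP. On the anti-GFP blot, subtract background and divide this band by the sum of itself and the full-length band near 70 kDa. Compare equally treated samples. Other constructs or conditions may behave differently, so make sure the band weakens in a known autophagy mutant. Count free GFP too only if it appears and is autophagy-dependent.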